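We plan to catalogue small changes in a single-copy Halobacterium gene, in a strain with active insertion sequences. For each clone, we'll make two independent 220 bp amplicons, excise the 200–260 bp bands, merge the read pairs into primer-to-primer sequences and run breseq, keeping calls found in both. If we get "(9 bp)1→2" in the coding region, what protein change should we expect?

Polymerase errors are the obvious concern, but requiring agreement between independent reactions deals with those. A short duplication also raises the question of whether the reads saw the whole event, since the middle of a long, repeated insert can map elsewhere. That probably explains why breseq sometimes reduces an insertion sequence to its duplicated target in whole-genome data.

Your merged reads, however, run unbroken from one unique flank to the other. They will show both copies side by side, in a molecule far too short to hold an element.

Take the call literally. Add the nine bases to the coding sequence, translate across the join, and report three extra amino acids, unless the join creates a stop codon.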